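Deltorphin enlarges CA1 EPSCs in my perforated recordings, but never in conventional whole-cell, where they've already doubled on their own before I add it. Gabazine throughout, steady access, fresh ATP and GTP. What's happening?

My best bet is occlusion by polyamine washout. Intracellular spermine restrains calcium-permeable AMPA receptors, even at −70 mV, and delta receptors appear to enlarge CA1 EPSCs by relieving that block. A spermine-free pipette removes the brake first, using up the increase that deltorphin would have produced, whereas perforated patch preserves it. The main alternative is that the run-up is unrelated, and dialysis separately removes something the receptor needs. Fresh ATP and GTP don't replace soluble signaling proteins. Gabazine makes the usual GABA-A disinhibition unlikely, and steady access argues against a simple recording artifact.

Add 100 µM spermine to your internal. Evidence for direct opioid enhancement is mixed, particularly for mu agonists, so check it for deltorphin by interleaving cells with and without spermine. If washout is the cause, spermine should keep EPSCs at 10 to 15 minutes close to those of the first 30 seconds and restore the drug effect.

In your existing data, plot absolute amplitudes from break-in, and check that perforated baselines stay flat over the same period. If deltorphin roughly doubles those responses too, that fits occlusion, though it doesn't prove it. Also run perforated vehicle controls with dye in the pipette, since unnoticed rupture would produce the same run-up and masquerade as a drug effect. Block by naltrindole, around 100 nM to 1 µM, would confirm an opioid receptor effect.

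If the run-up persists with spermine, take a few responses just after break-in, pause stimulation for fifteen minutes, then resume. Growth without stimulation points to dialysis or the internal itself. If you use cesium, try potassium gluconate, because blocking potassium channels improves the transfer of distal currents and could also remove the drug's target. Growth that needs stimulation suggests activity-dependent potentiation, so test at 0.05 Hz, avoid depolarizing steps and try 50 µM D-APV. A simultaneous field recording will show whether the whole slice is drifting.

To separate occlusion from lost signaling, pretreat slices with deltorphin and then break in with it still present, using your original internal. A shared mechanism predicts much less run-up than in interleaved controls, whereas normal doubling favors separate processes, provided the drug effect lasts that long in perforated patch.

If spermine restores the effect, use it for the main pharmacology. Otherwise I'd stay with perforated recordings. If you need whole-cell, pipettes of 5 to 7 MΩ slow dialysis at some cost in clamp quality, but avoid adding drug on a rising baseline.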